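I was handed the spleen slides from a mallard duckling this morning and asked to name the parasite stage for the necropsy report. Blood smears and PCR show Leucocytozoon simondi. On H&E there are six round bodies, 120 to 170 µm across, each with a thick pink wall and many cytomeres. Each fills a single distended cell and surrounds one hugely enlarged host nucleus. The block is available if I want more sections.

Do I need anything more before calling these megalomeronts? Size, wall and cytomeres would not settle it, because ordinary meronts packed into a blood vessel show all three. That worry arises mainly when no central body is visible, and I would then stain for smooth muscle actin and look for a lining, luminal erythrocytes and branches. Here, though, each parasite occupies one cell, and the enlarged nucleus is the central body. That establishes the stage, so extra stains are unnecessary. I will report six megalomeronts and give their diameters.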